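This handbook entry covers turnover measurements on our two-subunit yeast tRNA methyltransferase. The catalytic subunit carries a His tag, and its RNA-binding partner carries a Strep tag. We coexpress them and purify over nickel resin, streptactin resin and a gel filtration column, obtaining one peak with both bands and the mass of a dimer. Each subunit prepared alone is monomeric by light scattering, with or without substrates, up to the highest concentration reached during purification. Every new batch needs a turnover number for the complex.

Calculate turnover in the usual way, by dividing the maximal rate by the concentration of complex.

That calculation can mislead when one subunit forms a stable homodimer, which may persist through both affinity steps and coelute with the intended complex. Here, both subunits remain monomeric on their own, even with substrates present. There is no competing homodimer, so the dimer peak can be treated as heterodimer without a mixture correction or interface mutants.

1. Pool the central fractions of the dimer peak. This keeps out aggregates at the leading edge and any free subunit at the trailing edge.

2. Record an absorbance spectrum and check for nucleic acid carryover, which would inflate the protein estimate. Calculate concentration at 280 nm using the sum of the two extinction coefficients, because each complex contains one copy of each chain.

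3. Refold the tRNA and thaw a fresh aliquot of S-adenosylmethionine. Misfolded RNA and degraded cofactor both depress the apparent rate.

4. Run a time course at a fixed temperature alongside a blank without enzyme. Subtract the blank and use the linear region, below about 10% substrate conversion, so that depletion and product inhibition remain small.

5. Repeat with twice as much enzyme. The rate should double, showing that the assay responds proportionally at your working dilution.

6. Measure replicate initial rates at tRNA concentrations spanning well below to well above Km, keeping the cofactor saturating. Fit v = Vmax × [S]/(Km + [S]). The high concentrations matter most because they determine Vmax.

7. Calculate kcat = Vmax/[complex], since each complex has one active site. Include the uncertainty from both the fit and the concentration.

Record the result as the heterodimer's turnover number, together with the batch, buffer, temperature and substrate.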